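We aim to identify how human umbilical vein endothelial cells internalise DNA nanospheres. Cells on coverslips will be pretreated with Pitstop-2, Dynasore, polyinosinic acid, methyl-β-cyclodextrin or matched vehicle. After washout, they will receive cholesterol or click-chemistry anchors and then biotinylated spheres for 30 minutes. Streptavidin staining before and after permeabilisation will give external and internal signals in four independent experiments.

We predict that pretreatment will lower both signals with either anchor, because synthetic attachment does not guarantee unchanged binding. We leave the size of the surface decrease open, as the evidence is sparse and the cause unknown.

Doses will be chosen in a pilot that checks cell health and binding. Buffer and treatment order will stay constant, and a fluorescent complementary strand will report anchor loading.

For each experiment, background-subtracted signals per cell will give S, the treated-to-vehicle surface ratio, and I, the corresponding internal ratio. We will always report them together, since I alone counts failed attachment as blocked entry.

The deciding comparison will use vehicle cells given a sphere dilution series, because uptake need not scale with binding. We will plot their internal signal against surface signal. Treatments below this curve will be scored as probably impairing entry, and those on it as explicable by reduced attachment.

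Pathway assignments will be checked across both anchors, with unanchored spheres, and against binding at 4 °C. A cyclodextrin effect largely confined to cholesterol anchors will suggest disturbed anchoring.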